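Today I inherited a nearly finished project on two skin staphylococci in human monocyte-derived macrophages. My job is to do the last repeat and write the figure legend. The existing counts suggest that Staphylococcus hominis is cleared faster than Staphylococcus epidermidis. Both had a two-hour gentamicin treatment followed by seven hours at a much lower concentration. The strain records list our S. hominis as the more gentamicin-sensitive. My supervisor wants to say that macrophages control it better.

I cannot write that legend yet. The apparent loser is also the one the drug hits harder, and seven hours gives pinocytosis time to bring gentamicin inside. That could produce the whole gap, and an exact repeat would just reproduce it.

So I will split the plate. After a two-hour kill, confirmed to clear both species in medium, every well gets three warm washes and I harvest the baseline. Half of the remaining wells get the old low dose. The other half, my main measurement, get medium with no antibiotic of any kind. Seven hours later I check the monolayers, wash, lyse and divide each count by its baseline.

I also need supernatant plates from the start, middle and end, to confirm that free bacteria remain a small fraction of the lysate count. If they climb, I will try periodic medium changes.

A gap that appears only with gentamicin will not support our claim. Nor can I rescale the old data, since no correction factor is established. Evidence is thin for bacteria that stay in phagosomes, so my paired wells must show the effect's size.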